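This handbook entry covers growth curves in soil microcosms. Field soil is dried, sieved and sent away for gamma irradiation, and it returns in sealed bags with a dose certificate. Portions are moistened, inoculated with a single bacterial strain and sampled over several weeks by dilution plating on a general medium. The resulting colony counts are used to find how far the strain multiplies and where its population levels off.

1. Incubate rewetted samples from every batch and plate them repeatedly, keeping plates a week or more. A certified dose does not guarantee sterility, and rare survivors may become detectable only after regrowth.
2. If colonies appear, autoclave all portions in their final vessels shortly before use, then test again. Try 123°C for 20 minutes for 50 g of moist soil per 500 mL bottle. Uniform treatment keeps the chemical changes comparable.
3. Always carry matched, replicate uninoculated vessels through every sampling, and record the detection limit. Survivors feeding on killed biomass can dominate late counts or suppress the strain despite a clean initial test.
4. Wash the inoculum and count it from soil on day zero. This limits nutrient carryover and gives the recoverable baseline, N0.
5. Plate in parallel on medium selective for the strain, on which control soil must yield nothing. This establishes the fraction, f, of the total, N, that is inoculant.
6. Report log2(fN/N0) doublings, using counts per dry gram. An unchecked total gives only a ceiling, because general media also grow survivors.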